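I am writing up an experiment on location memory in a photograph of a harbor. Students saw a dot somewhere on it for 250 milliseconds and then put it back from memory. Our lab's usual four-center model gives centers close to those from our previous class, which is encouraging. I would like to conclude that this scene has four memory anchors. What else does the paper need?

Responses like yours arise when an uncertain memory is nudged toward certain parts of the picture. One nudge is small relative to the scatter, and a four-center model returns four centers however many regions exist. Agreement between classes therefore cannot validate the number. With these data alone, say that it was imposed and could be an undercount.

To measure it, let the nudges add up. Launch about 500 chains from random locations, showing each answer to a fresh student for around 20 generations. Shift the photograph randomly before each response, and extend the chains until their distribution settles. Apply Gaussian smoothing at about 0.04 of image size, then describe the location, weight and shape of each concentration. Keep peaks that recur in both halves of the chains and at nearby smoothing widths. Before calling them anchors, check that errors at neighboring positions align more often than chance.

Your exposure matters too, because a quarter of a second tends to simplify the map. Run a one-second condition as well, and give each count with its exposure and kernel width.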